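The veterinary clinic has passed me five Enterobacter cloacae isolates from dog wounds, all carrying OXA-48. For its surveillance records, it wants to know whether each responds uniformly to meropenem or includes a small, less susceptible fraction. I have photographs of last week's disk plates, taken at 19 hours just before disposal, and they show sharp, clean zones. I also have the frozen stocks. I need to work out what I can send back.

The photographs only let me say "undetermined". With this enzyme family, survivors near the disk may need about twice that incubation to become visible, however clean the zone looks overnight. Since the plates are gone, I must start again from the stocks.

I will use Mueller–Hinton agar at 37 °C, with one disk of 10 µg meropenem and another that also contains 5 µg avibactam. At 18–20 hours I will photograph, count and take the diameters used for categories. Then the same plates go back until hour 40.

Could the drug simply wear out by then? I can check that by holding a susceptible strain equally long and repeating the run if colonies enter its zone. Colonies around meropenem but not the combination would suggest enzyme-dependent growth.

Enterobacter colonies at either reading count as positive, while screen-negative requires a clear zone at 40 hours. I will state the times and note that very rare cells can still be missed. Support for this schedule is slim, so positives will need prompt population analysis profiling.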